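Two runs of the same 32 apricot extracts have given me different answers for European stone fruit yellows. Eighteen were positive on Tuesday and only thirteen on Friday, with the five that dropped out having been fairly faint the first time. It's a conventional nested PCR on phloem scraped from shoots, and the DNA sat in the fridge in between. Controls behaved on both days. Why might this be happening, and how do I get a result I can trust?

Those five are most likely true positives near the detection limit. With only a copy or two per aliquot, some reactions get a target and others don't, and losing only the faint ones fits that well. A few days in the fridge rarely harms clean DNA, though slight losses or inhibitors from bark could tip marginal samples. The other possibility is sporadic carryover on Tuesday, which clean blanks make less likely but don't exclude, so check whether the five sat beside strong positives.

Treat the 13 as positive and the five as unresolved. Mix those extracts well and run each in triplicate, both neat and at 1:10, with blanks between samples. Include your positive control diluted to near its limit, because a strong control can hide a drop in sensitivity between runs. Scattered positives that disappear on dilution mean low titre, and 3 to 5 µL of template should help. Better results at 1:10 mean inhibition, so dilute or clean up the DNA. Any band in a blank means you should replace the working reagents and clean up before repeating.

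If you can, use a real-time assay for 'Ca. Phytoplasma prunorum' or the 16SrX group with a plant internal control instead. It is about as sensitive and avoids opening tubes of product. Retest the 14 double negatives too, since a weak infection could have been missed twice.

Decide your rule beforehand. I'd call a tree positive with at least two of three replicates, and inconclusive with one. Confirm any of the five that come back using a fresh extraction, and sequence a product or two, as universal primers sometimes amplify other bacteria.

For trees that remain doubtful, better sampling will help more than further PCR. The phytoplasma is patchy, so pool phloem from three or four branches, favouring symptomatic ones, ideally in late summer or early autumn. Keep the DNA in aliquots at −20 °C, and report the negatives as "not detected".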